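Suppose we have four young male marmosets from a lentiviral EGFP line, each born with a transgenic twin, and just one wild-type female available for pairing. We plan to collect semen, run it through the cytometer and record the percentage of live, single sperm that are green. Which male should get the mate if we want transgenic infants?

You will want to pick the highest percentage. But a non-carrier with a transgenic twin can put about a third of his sperm in the green gate, even with clean gating, while his sperm DNA is PCR-negative. A founder scoring under a tenth can father transgenic young. The whole sperm population can slide up in brightness, so your percentage tells you how far a peak has crossed a line. You haven't counted transgenic cells.

Why the glow? Perhaps the twin's immune cells leave EGFP on the sperm, or perhaps it is autofluorescence. Neither explanation is proven.

So go to the DNA. Run transgene PCR on sperm, with a host-gene control, wild-type DNA and diluted carrier DNA. Don't confirm with blood or untreated skin: twins swap blood stem cells before birth, and non-carriers routinely test positive in both. Grow skin fibroblasts, freeze them, thaw them and reculture for at least 5 days to deplete the twin's cells, then run PCR with a beta-actin control. Give the female to a male whose sperm and treated fibroblasts are both PCR-positive.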